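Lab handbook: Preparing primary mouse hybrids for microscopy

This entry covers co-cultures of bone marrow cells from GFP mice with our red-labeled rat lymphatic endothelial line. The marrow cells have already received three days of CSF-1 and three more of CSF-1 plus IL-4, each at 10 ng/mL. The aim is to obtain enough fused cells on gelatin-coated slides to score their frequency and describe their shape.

1. Plate the partners 1:1 in 10% FBS overnight, because serum helps them attach.
2. Rinse three times with calcium- and magnesium-free DPBS, because staying in growth medium nearly eliminates hybrid formation.
3. Culture for five days in low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA, without serum or growth factors. This step determines the yield, making roughly a tenth of red cells double-positive.
4. Leave one slide in 10% FBS to show the baseline.
5. Score only cells with intermingled cytoplasmic labels and multiple intact nuclei, since engulfment of dying cells mimics fusion.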